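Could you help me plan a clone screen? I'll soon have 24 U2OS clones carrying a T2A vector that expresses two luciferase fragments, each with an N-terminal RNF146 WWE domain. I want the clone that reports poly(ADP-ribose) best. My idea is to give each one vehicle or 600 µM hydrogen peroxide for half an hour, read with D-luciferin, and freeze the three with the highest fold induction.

Bring the peroxide down before discarding anything. In U2OS at half an hour, this reporter's output grows between about 12.5 and 50 µM and is suppressed thereafter. At 600 µM, good clones could look unresponsive.

1. Pool some cells from your clones. Also make a matched nonbinding line, with R163A in the WWE fused to the N-terminal luciferase fragment, to check for light changes unrelated to poly(ADP-ribose).
2. Seed both at 10,000 cells per well. After 24 hours, apply vehicle, twofold peroxide steps across 3–400 µM, or 500 µM methyl methanesulfonate for 30 minutes.
3. Change to medium with 150 µg/mL D-luciferin, allow four minutes, and measure. Express each line relative to its vehicle wells.
4. Select a concentration short of the peak that lifts the sensor while leaving the mutant unchanged.

If you have no time for the pilot, screen at 25–50 µM and fall back on 500 µM methyl methanesulfonate if nothing responds. Freeze the three clones with the strongest reproducible induction under the condition you select.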